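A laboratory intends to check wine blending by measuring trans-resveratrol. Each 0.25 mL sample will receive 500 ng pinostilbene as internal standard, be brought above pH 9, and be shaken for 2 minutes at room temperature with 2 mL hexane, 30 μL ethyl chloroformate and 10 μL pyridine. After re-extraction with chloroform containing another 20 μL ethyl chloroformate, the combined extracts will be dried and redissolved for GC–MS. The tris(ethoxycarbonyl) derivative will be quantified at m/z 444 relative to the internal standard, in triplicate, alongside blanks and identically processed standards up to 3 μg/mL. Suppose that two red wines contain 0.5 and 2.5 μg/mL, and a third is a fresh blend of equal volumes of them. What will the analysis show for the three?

Your quantification depends on capping all three hydroxyls, since only that product has the molecular ion at m/z 444. A short reaction in water could conceivably leave mono- and disubstituted products. However, phenols react rapidly with ethyl chloroformate under alkaline conditions with pyridine catalysis. Your first 30 μL supplies roughly 300 μmol of reagent, against less than 3 nmol of resveratrol, and the second addition gives any remaining hydroxyls another chance. Even a consistently incomplete yield would cancel against identically processed standards. To distort the comparison, the yield would have to vary substantially with concentration or between wines, and with that excess the fraction converted should not depend on resveratrol concentration.

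The wine itself could compete for reagent or lower recovery. Its other phenolics contribute only roughly 5 to 10 μmol of hydroxyl groups per aliquot, well below the reagent supplied. Ethanol and water consume some too, but react much more slowly than phenolate ions. Pinostilbene is a close structural relative and should follow most extraction and injection losses, although it has only two hydroxyls to cap. With the samples brought above pH 9 and derivatized promptly, I would expect any remaining bias to be modest, far too small to obscure a fivefold difference.

You should find about 0.5 and 2.5 μg/mL for the two wines and about 1.5 μg/mL for the blend. Fresh mixing gives no reason for appreciable formation or loss of trans-resveratrol, and all three values lie within your calibration range. The aliquots contain 125, 625 and 375 ng, respectively, against 500 ng of internal standard, so their area ratios should run approximately 1:5:3, with the blend midway between its parents.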